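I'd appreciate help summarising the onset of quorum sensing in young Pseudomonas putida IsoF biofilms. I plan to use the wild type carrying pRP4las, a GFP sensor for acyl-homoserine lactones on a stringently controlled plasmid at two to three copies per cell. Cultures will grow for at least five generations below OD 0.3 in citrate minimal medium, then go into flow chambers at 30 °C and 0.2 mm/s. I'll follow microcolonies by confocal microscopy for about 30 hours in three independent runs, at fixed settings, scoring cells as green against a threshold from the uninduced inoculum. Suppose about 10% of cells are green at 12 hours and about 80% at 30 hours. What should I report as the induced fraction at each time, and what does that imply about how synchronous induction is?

Let's sketch what makes a cell green: it encounters acyl-homoserine lactone, activates the sensor and accumulates enough GFP to cross our threshold. Five generations at low density dilute GFP left over from the starter culture, so we begin with a sound uninduced baseline.

Now we ask whether the plasmid could create the unevenness. For copy number to explain it, an evenly induced population would need to vary enough in dosage that a tenth crossed the threshold while the rest looked uninduced. With stringent control at two to three copies, we expect differences of roughly twofold at most, which is small beside a typical sensor's induction. That could shift borderline cells, but is unlikely to account for the pattern. Loss is a poorer explanation still. RP4-type plasmids are stably maintained, and loss makes cells permanently dark, whereas our green fraction climbs to 80%. At most, we might expect it to contribute a little to the final dark minority.

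We should also consider that GFP needs time and oxygen to mature. Young microcolonies under flow should be adequately oxygenated, and a lag of roughly an hour or less is small against the 18 hours between our observations. It makes the readout slightly late without creating that spread.

So we report about 10% of the imaged cells induced at 12 hours and about 80% at 30 hours, as defined by the reporter threshold. Induction is asynchronous across the population: a minority switches on early, most are on by 30 hours, and about a fifth remain below threshold. The intervening images will show how steep the rise is, and whether the variation lies mainly within microcolonies or between them.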